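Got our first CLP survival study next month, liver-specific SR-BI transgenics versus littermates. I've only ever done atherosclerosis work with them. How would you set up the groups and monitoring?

I'd give each genotype a steroid arm and a vehicle arm. Hepatic SR-BI overexpression can nearly empty adrenal lipid stores, probably by diverting HDL cholesterol, so blunted corticosterone may mimic an immune phenotype. Judge rescue against each genotype's own vehicle arm, since steroids can harm controls.

First pilot about ten non-transgenic littermates, aiming for 50% seven-day survival, as transgenics will probably do worse. Start with 50% ligation and one through-and-through 23G puncture.

- Use chow-fed mice aged 10 to 14 weeks, balanced by sex. Twenty per arm detects only a 40 to 45 point survival difference, while 30 points needs about 40. Add four or five shams per genotype.
- Have one blinded surgeon operate in a fixed morning window, mixing groups in every session.
- Give isoflurane, preoperative buprenorphine continued for 48 to 72 hours, and 1 mL warm subcutaneous saline. Keep cages partly on heat.
- At closure, inject 1.6 mg/kg 6α-methylprednisolone plus 40 µg/kg fludrocortisone acetate subcutaneously, or vehicle alone (3% DMSO in saline, 20 mL/kg). Give half doses daily for four more days.
- Start imipenem at six hours, 25 mg/kg subcutaneously twice daily for three days. Omit it if bacterial clearance is your question.
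- Record clinical score and temperature every four to six hours for 72 hours, including overnight, then twice daily. Weigh daily.
- Agree humane endpoints with your vet, such as failure to right, labored breathing or persistent temperature below 30°C, and count these as deaths in your log-rank analysis.

Measure HDL a week beforehand, and take IL-6 and cultures from a separate six-hour cohort. Lines and sexes may differ, so before the main study, compare genotypes for adrenal Oil Red O staining at baseline (five each), and for staining and corticosterone 24 hours after CLP (eight each).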